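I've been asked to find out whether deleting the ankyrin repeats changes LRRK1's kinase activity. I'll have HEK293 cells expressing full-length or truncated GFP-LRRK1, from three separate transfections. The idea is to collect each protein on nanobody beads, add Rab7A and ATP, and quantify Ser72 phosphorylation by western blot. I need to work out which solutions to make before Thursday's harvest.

My habit would be to grab our 1% Triton X-100 stock, and that would cost me activity. I'd get about as much GFP-LRRK1 as with CHAPS or digitonin, so the bands would reassure me while the assay understated what the enzyme can do. I need 0.3% (w/v) CHAPS for lysis, plus phosphatase inhibitors because LRRK1's activity depends on its own phosphorylation state.

I'll rotate 1 mg of lysate with 10 µL of packed beads for two hours. The washes must be Triton-free too, so I'll use 25 mM HEPES pH 7.5 with 10 µM GTPγS, twice with 500 mM NaCl and once with 150 mM, followed by one rinse in kinase buffer.

Reactions get 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Staying in the linear range, I'll compare constructs by (phospho-Rab7A / total Rab7A) / GFP signal. Kinase-inactive LRRK1 will give me background, and recombinant LRRK1 a benchmark.

I'll make the CHAPS buffer and fresh washes on Wednesday.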